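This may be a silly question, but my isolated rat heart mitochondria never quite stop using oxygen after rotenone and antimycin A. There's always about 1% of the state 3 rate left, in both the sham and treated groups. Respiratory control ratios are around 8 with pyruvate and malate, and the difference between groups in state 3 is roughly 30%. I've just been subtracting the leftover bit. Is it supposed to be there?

Yes, it's supposed to be there, and subtracting it is the standard approach. It is usually called residual oxygen consumption, or ROX, and about 1% of state 3 is entirely ordinary for isolated heart mitochondria. Rotenone and antimycin A block nearly all flow through the respiratory chain, but a little oxygen still goes to side reactions, including superoxide formation. The sensor also consumes some if you use a Clark-type electrode, so any uncorrected instrumental background ends up in that number.

Nothing you describe suggests a problem. Respiratory control ratios around 8 with pyruvate and malate indicate well-coupled preparations, and the residual is far too small to explain your group difference. For example, rates of 100 and 70 become 99 and 69.3 after subtraction, which is still a 30% difference. The correction matters slightly more for state 4, where it amounts to about 8% of the rate and would move a ratio of 8 to about 8.6, so calculate that the same way for both groups.

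Carry on subtracting each run's own residual, read from a stable stretch of trace at about the same time after the inhibitors. State in your methods that rates were corrected for oxygen consumption remaining after rotenone and antimycin A. You don't need more inhibitor or any repeat experiments.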